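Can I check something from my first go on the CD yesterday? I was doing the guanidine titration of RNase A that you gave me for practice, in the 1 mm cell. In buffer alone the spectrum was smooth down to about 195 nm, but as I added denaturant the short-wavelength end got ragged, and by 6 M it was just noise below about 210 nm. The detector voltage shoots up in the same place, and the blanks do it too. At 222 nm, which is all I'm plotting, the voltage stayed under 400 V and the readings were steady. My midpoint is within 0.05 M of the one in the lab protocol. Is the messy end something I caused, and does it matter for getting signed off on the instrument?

You didn't cause it, and it shouldn't affect your sign-off. Concentrated guanidine hydrochloride absorbs strongly below about 210 nm, so very little light reaches the detector, the voltage climbs to compensate, and you get noise. That's why the blanks do it too.

Your 222 nm data are fine. Under 400 V is comfortably below the usual limit of about 600 V, and a midpoint within 0.05 M is good agreement.

Next time, stop the guanidine scans around 210 to 215 nm, or just average at 222 nm for 30 seconds or so. Save the voltage trace with each spectrum and bring it to your sign-off, since knowing where to stop trusting the data is part of using the instrument well.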